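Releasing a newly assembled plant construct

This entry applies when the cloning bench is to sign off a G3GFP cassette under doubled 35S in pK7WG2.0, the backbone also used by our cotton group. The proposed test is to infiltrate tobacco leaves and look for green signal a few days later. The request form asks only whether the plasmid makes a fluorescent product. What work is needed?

The usual tobacco assay is sufficient. Reporter choice takes more care when fluorescence must persist through cotton regeneration, because in YZ1 this cassette gives bright callus but pale four-month embryos, while sfGFP and Clover versions stay bright. This request concerns only the production of a fluorescent protein, which a leaf assay shows directly.

1. Infiltrate patches on several healthy leaves with Agrobacterium carrying the construct, so that one poor infiltration does not decide the outcome.
2. Include empty-vector patches, because leaves and infiltration damage give some fluorescence of their own.
3. Include a construct already known to fluoresce, so that you can tell a failed assay from a faulty plasmid.
4. Wait two to three days to let the protein accumulate, then image all patches at the same unsaturated settings so that they are comparable.
5. If the test patches are clearly brighter than the empty-vector patches, the question is answered. Record that the construct makes a fluorescent product in tobacco and sign it off.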